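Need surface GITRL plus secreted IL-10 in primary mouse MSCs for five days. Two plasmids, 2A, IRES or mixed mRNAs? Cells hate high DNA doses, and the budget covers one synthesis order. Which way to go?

I'd order one 2A construct, GITRL-P2A-IL-10, in a small EF1α or CAG plasmid. It links both products at the lowest DNA dose and should last five days. Put GITRL first, without its stop codon, and keep IL-10's signal peptide. GITRL is a type II protein, and placing one after a secreted protein can nearly abolish surface display while secretion looks normal. That's uncertain for this pair, but GITRL first is the safer bet.

Try nucleofecting 1 to 2 µg of endotoxin-free DNA per million cells. Check surface staining and secretion on days 1, 3 and 5, and confirm GITRL activity, since its extracellular end retains a 2A tail.

- Mixed modified mRNAs are better if even low DNA doses are toxic, but expect to redose around day 3.
- IRES leaves GITRL untagged but weakens downstream expression.
- Two plasmids allow ratio tuning but usually need more DNA.

Have the cassette flanked with cloning sites so lentivirus remains a fallback without another synthesis.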